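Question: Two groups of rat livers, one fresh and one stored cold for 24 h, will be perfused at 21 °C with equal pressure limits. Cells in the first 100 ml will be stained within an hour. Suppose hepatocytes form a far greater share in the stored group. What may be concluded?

Model answer: Injury is being inferred from the earliest intact cells to emerge. Such counts can understate extreme damage, perhaps because cells rupture or detach late. Thus livers stored for 72 h can score below those stored for 24 h, and must be ranked using perfusate accumulated throughout recirculation.

That inversion requires a severely injured group, however, and storage here stops at 24 h. For these two conditions, first effluent gives the correct order, with almost no hepatocytes from fresh organs and a substantial share from stored ones.

The ordinary reading therefore stands. As a group, the stored livers have sustained more hepatocyte injury, and the first 100 ml is sufficient to show it.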